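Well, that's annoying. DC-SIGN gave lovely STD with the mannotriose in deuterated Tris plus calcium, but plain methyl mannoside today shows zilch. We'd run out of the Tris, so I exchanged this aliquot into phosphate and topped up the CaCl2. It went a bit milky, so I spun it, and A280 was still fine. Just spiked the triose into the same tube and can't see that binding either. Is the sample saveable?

Very probably, yes. The milkiness was almost certainly calcium phosphate, so you spun out the calcium that DC-SIGN needs to bind sugar. The A280 says the protein stayed in solution, and calcium loss is normally reversible. Don't add more CaCl2 to that tube, as it will just precipitate again.

Get the phosphate out first, using a desalting column or three or four tenfold washes in a spin concentrator with calcium-free buffer. Use 20 to 25 mM Tris and 150 mM NaCl in D2O at the pH that worked before, then promptly add CaCl2 to about 4 mM. Give it half an hour, check that it stays clear and remeasure A280.

Ordinary Tris will do while you wait for the deuterated stock. Its singlet near 3.7 ppm lands among the sugar ring protons, so drop to 5 to 10 mM, check the pH and run a protein-free blank for subtraction artefacts. The mannose H2 signals and any anomerics clear of water should still be readable. For a full epitope map, I'd wait for deuterated Tris.

The exchange removes both sugars too, so add fresh mannotriose to a portion and repeat your original experiment. If the STD returns, the protein is fine. Use the rest for methyl mannoside, since today's blank tells you nothing about it. It binds more weakly, with a Kd in the millimolar range, so try 2 to 5 mM and allow more scans. Keep it separate from the triose, which competes for the site.

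If the triose still shows nothing, check the pH first, because DC-SIGN loses binding in acid. Then try a little on mannose agarose in calcium buffer. Protein that sticks and elutes with EDTA is active, so you can recover the rest that way and exchange it back into calcium. If it runs straight through, start with a fresh aliquot.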